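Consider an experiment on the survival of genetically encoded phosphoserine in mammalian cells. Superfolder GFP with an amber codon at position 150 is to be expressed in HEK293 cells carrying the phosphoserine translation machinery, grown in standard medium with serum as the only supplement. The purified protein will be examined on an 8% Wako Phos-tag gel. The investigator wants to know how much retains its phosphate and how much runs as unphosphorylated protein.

This question calls for the conventional long run, continued until phosphoserine separates from serine.

A shorter run suits a different experiment, in which GFP carries the CH2 phosphonate analog at position 150. That form runs far above the other two while they still co-migrate, and extended electrophoresis may blur it. Cells grown in the medium described here receive no analog, so there is no such band to score or preserve. Stopping early would merely leave the two forms of interest on top of each other.

Load serine and phosphoserine GFP standards made in E. coli beside the samples. Include an aliquot treated with phosphatase, in which the phosphoserine band should collapse to the lower position. Run until the standards show a clear gap, extending beyond the usual 100–120 minutes at 25 mA as needed. Use tandem mass spectrometry to identify the residues, because another amino acid inserted at the amber codon can run with serine.

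Measure both resolved bands, and report the phosphorylated fraction as the phosphoserine band divided by their sum.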